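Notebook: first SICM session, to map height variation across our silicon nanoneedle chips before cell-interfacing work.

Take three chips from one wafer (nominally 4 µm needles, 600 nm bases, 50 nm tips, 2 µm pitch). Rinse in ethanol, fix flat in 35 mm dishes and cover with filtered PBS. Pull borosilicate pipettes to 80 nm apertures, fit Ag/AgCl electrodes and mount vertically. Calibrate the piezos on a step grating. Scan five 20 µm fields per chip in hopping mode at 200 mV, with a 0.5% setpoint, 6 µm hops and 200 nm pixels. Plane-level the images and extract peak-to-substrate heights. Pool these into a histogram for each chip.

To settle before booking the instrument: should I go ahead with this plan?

Let's ride down with the pipette. It stops when a nearby surface obstructs enough ion flow to cut the current by 0.5%. Over flat silicon, that should happen safely, roughly an aperture's width above the floor. The 6 µm hops clear 4 µm needles, and ten pixels per pitch leave plenty of floor for levelling. Dissolution in PBS would matter for porous silicon, but nothing says these chips are porous, and solid silicon should last the session.

Now we descend over a needle. Its 50 nm tip is narrower than our 80 nm aperture, and ions can flow around it into open solution. A well-centred approach may trigger the stop, but slightly off centre, the glass rim meets a flank only about four degrees from vertical while the opening remains largely clear. We could then scrape, bend or break the needle or pipette before the current falls enough. The step grating would not reveal this, because its broad terraces block current well.

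We will also rarely be centred. With 200 nm pixels, the nearest approach can miss the apex by about 140 nm. On this taper, each additional 10 nm sideways means roughly 150 nm downward. The pipette's width offsets some of that, but identical needles could still differ in apparent height by hundreds of nanometres or more. Because the pitch is exactly ten pixels, neighbouring needles may share the same error, producing a convincingly tight but shifted histogram. Finer pixels would improve sampling without removing the collision risk.

I would not book the session as planned. I am fairly confident that the histograms risk reflecting probe alignment and contact more than needle height, although the extent of damage is less certain. The one change is to measure heights by SEM at a known tilt, with geometric correction, across the same three chips.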